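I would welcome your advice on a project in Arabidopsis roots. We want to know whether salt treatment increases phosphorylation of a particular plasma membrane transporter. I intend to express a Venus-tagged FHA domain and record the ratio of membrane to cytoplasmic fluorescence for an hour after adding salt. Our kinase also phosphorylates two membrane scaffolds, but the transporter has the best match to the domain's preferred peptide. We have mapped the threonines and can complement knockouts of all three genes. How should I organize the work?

The usual approach is to name the target from the best peptide match, but recruitment in cells depends on concentration and accessibility as well as affinity. In pneumococcus, the OdhI FHA signal rests on one substrate, and residues outside the motif contribute. Swapping motifs there weakens the signal without moving it to the other protein. For roots, regard your match as a lead and any motif swap as unproven.

Put your first effort into three lines. Complement each knockout with a version whose phosphoacceptor threonines are changed to alanine, and introduce the sensor. Use anti-phosphothreonine blots to confirm that the other two candidates remain phosphorylated in each line. Then image all three beside wild type, before and after salt treatment.

Expect removal of a dominant site to erase most or all membrane enrichment, with little change in the other lines. This identifies the required phosphosite, although recruitment could pass through a partner. Use the ratio for your transporter question only if the transporter mutation removes the signal, and otherwise follow its phosphorylation by blot.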